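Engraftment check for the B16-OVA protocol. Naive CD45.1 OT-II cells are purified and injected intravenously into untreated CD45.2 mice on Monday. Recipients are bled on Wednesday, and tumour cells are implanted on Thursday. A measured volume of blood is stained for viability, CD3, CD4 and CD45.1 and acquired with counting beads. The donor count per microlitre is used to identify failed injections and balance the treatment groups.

1. Check the bleed date. Activated donors in antigen-bearing tumours can lack CD4 and escape a CD4 gate. Wednesday's cells are naive and have met no ovalbumin, so standard gating is appropriate.
2. Select live singlets, CD3-positive CD4-positive cells and then CD45.1-positive cells, because resting donors retain CD4.
3. Position the CD45.1 boundary using uninjected blood, so that background is excluded.
4. Multiply donor events by the ratio of added to recorded beads, then divide by blood volume. This corrects for incomplete acquisition and gives the count for allocating mice.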